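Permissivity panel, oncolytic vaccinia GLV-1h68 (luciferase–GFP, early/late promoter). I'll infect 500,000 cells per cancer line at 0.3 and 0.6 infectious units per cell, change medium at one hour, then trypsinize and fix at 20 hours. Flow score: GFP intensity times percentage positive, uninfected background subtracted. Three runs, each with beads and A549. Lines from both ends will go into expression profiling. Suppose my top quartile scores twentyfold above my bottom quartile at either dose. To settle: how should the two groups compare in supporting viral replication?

Vaccinia transcribes its genes in the cytoplasm with its own polymerase. The early/late promoter gives modest expression after entry, then much stronger expression once the genome has been copied. By 20 hours, brightness therefore mainly reflects genome amplification and late transcription. The two doses should initially infect roughly 26% and 45% of fully susceptible cells, leaving room for spread to raise the percentage positive.

Could an inserted reporter misrepresent what the virus itself is doing? It uses the same machinery as the native genes, so a mismatch would need something like unusual GFP turnover or a block in virion assembly. That might misplace an individual line or reorder close neighbours. To erase a twentyfold gap between quartiles at both doses, it would have to be large and act in the same direction across many lines, which is unlikely.

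The top quartile should support substantially more replication than the bottom, although infectious yields need not differ by exactly twentyfold. Take both groups into expression profiling as high and low permissivity lines.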